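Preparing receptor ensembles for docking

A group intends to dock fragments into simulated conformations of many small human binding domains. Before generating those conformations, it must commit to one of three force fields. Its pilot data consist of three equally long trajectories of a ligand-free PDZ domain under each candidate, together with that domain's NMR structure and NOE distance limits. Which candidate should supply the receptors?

Choose from a panel of dozens of proteins, treating each protein's replicates as a single ensemble. Differences between proteins can exceed those between force fields, so even tight PDZ error bars say little about the next receptor.

An NOE reflects many molecules, and runs that individually exceed a limit may satisfy it together. Combine their distances as R = [mean(r^−p)]^(−1/p), where r is each run's distance averaged with that same exponent. Take p = 3 for windows up to about the tumbling time and p = 6 for much longer ones. Sum the positive excesses over the limits and divide by the total restraint count.

Examine the largest excesses before accepting this score, because one misassigned residue could decide the whole docking campaign. Make justified corrections for all candidates, reporting the original scores too.

Also measure agreement in hydrogen bonding, surface area and J-couplings. For each metric, compare maximum-likelihood mixed-effects fits with and without a fixed force-field term, keeping protein random and nesting replicates for per-run metrics. Repeat with each protein omitted. If the metrics conflict, there may be no overall winner.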